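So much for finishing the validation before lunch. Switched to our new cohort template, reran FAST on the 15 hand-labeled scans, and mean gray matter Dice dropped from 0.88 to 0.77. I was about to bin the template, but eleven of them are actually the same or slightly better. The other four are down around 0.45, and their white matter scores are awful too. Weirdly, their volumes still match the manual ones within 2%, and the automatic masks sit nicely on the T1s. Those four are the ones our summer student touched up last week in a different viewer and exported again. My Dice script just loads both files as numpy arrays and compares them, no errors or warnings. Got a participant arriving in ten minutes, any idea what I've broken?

Probably nothing, so keep the template. The viewer most likely flipped or reordered the voxel axes in those four. NumPy ignores orientation headers, so Dice collapses while volumes still match.

1. Compare nib.aff2axcodes(img.affine) for one bad manual mask and its FAST output.
2. If they differ, pass both through nib.as_closest_canonical before taking the arrays. If the grids still differ, use nibabel.processing.resample_from_to with order=0 to preserve labels.
3. If the affines match or Dice stays low, overlay the manual mask on its T1 in FSLeyes. If it's mirrored or shifted, re-export with the T1 as reference, or fall back on the pre-edit masks.

Afterward, make the script assert matching shapes and affines (np.allclose). It can all wait until your participant has left.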